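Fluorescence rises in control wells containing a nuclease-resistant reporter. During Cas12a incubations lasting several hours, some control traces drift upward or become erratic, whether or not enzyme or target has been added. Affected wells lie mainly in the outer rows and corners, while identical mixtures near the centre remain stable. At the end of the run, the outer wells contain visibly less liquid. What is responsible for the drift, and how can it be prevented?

Evaporation is responsible. Edge wells lose water fastest, which concentrates the reporter and changes the meniscus and light path, so readings drift without any cleavage. Condensation on the seal can add to the erratic traces.

1. Seal the plate with optical qPCR film, pressing firmly around every well and along the edges. Heat sealing is better still if your plates allow it.
2. Keep samples out of the outermost wells, or the outer two rows and columns of a 384-well plate, and fill those with water.
3. Use larger volumes, around 100 µL in standard 96-well plates or 30 to 40 µL in 384-well plates.
4. Prewarm the reader, minimise shaking and, if possible, set the top heater 1 to 2 °C warmer to prevent fogging.
5. If losses persist or volumes must stay small, overlay with mineral oil or use a qPCR instrument with a heated lid.

To confirm the fix, run reporter in buffer across a plate for the full duration, weighing it before and after. Outer and central traces should agree, with a loss of no more than a few percent of the liquid mass. Repeat affected experiments rather than subtracting the drift, because evaporation also changed the enzyme and salt concentrations.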